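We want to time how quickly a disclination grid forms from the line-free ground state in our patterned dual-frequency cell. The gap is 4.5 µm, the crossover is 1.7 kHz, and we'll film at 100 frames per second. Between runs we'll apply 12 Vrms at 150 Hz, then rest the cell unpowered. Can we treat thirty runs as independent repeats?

Only if each reset removes the previous run's history. A structure behind an energy barrier can outlast a realigning field, probably as remnants that regrow.

Your 150 Hz step alone can let grid return during the rest. Some runs would then begin partly finished, making formation look too fast and linking each result to the last. More runs wouldn't remove that bias.

Budget for a downward sweep before every run, from 5 kHz to 1 kHz at 8 Vrms, initially over tens of seconds. Strong director fluctuations near the crossover disrupt the lines. Follow with your low-frequency hold until the cell is mostly vertical and line-free, then switch off. Count a run only if its relaxed starting image, checked without polarizers too, shows no periodic patches.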